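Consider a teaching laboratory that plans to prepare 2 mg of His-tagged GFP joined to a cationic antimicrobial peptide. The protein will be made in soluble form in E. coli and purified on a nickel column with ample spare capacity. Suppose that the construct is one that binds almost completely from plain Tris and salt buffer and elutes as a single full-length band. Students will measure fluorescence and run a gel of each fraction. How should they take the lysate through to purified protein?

They should use the ordinary detergent-free procedure. Fusions carrying cationic peptides do sometimes need more. Even when soluble, they can pass through nickel resin and leave an eluate dominated by host proteins. In that event, mixing the unclarified lysate with 0.2% sarkosyl for 15–18 hours at room temperature improves capture, purity and yield, although the mechanism is unsettled.

The deciding fact here is that the construct binds almost completely from plain buffer and comes off as one band. There is little lost protein to recover and little contamination to remove. Treatment would cost a night and introduce a detergent that must later be taken out.

Lyse the cells in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. Clarify promptly, load the supernatant, wash, and elute with a gradient to 500 mM imidazole. Record the fluorescence of each fraction and confirm the band on the gel. Then pool the clean fractions and exchange them into storage buffer as usual.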